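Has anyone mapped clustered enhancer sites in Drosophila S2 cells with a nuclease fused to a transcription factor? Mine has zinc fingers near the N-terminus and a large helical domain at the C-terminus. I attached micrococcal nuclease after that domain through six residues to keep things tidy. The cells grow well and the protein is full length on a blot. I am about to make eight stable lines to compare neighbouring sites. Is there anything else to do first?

Your nuclease sits behind a folded domain on only six residues, so it may never touch the DNA. Growth and blots would look normal regardless. Short tethers do not reliably tighten cuts, and they can remove the signal when the terminus is held away from DNA.

Rebuild with the established linker of about 33 residues, retaining its triple FLAG and cloning residues, followed by nuclease residues 83–231. Consider an N-terminal version too, since that end is nearer your fingers.

Hold off on the eight lines until you have compared calcium-dependent cutting by the long fusion, your current fusion and free nuclear nuclease on a gel. This advice rests on a few yeast proteins, and some short linkers work, so that comparison matters.

Next, try 10–60 second digests, adjusting for fly cells by signal over background at known sites. Multiply end counts by genome size divided by mapped fragments, and subtract the equally normalised free enzyme. Learn the single-site pattern from strong, isolated, oriented motifs, then resolve clusters with that pattern and individual motif mutations.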